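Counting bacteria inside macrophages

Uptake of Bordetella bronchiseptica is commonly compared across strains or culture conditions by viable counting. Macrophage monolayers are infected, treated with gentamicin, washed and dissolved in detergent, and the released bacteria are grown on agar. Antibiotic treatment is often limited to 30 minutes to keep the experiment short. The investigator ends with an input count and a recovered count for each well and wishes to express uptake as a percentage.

That percentage is meaningful only when extracellular killing is complete. Genuine recovery can be as low as 0.01%, so rare survivors of the customary 100 µg/mL may supply most colonies. Begin instead at 1 mg/mL, treating this as a provisional value. For every strain, expose a whole inoculum to graded concentrations in cell-free medium for 30 minutes, wash, and plate all of it. The working dose is the lowest that reproducibly leaves no colonies. Add cytotoxic strains without centrifugation, because forced contact hastens necrosis and exposes internalized bacteria to the antibiotic.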